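Someone editing an essential bacterial gene would naturally assume that any mutant still detectable after recovery tolerates its mutation. In fact, some damaged cells linger, probably on spare enzyme capacity, and vanish only with further growth. The general difficulty is that an early inspection passes candidates whose defect emerges only under later demands.

**Exercise**

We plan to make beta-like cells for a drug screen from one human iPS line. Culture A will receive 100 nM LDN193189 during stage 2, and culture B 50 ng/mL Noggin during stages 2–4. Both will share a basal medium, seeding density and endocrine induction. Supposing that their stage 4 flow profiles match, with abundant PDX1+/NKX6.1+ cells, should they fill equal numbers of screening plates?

**Solution**

The profiles are taken before the demanding step. They correspond to the early mutant census, and endocrine induction corresponds to further growth. Matching profiles therefore needn't mean matching yields. Unlike the bacteria, though, these cells must be challenged with new signals, so simply waiting is not the test.

Which culture falls short cannot be deduced from the analogy. On limited evidence, expect A to give fewer beta-like cells, and no more than an untreated culture. Whether the compound or its timing is responsible is unresolved. Budgeting equally would probably leave A's plates short.

Without BMP inhibition, an intestinal program can hide inside the double-positive population and accompany very poor yield, so do measure CDX2 within those cells. However, both treatments lower CDX2, and only sustained Noggin improves endocrine differentiation. Plan around B, and pilot both beside an untreated control. Measure NEUROD1 and NKX2.2 about three days into induction, then allocate plates according to C-peptide+/NKX6.1+ counts.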